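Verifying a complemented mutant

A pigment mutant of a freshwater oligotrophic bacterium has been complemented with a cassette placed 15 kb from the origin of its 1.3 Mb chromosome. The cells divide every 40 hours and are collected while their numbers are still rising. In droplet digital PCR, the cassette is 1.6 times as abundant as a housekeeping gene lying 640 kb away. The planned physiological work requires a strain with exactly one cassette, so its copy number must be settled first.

Begin by pairing the cassette assay with one for a single-copy gene no more than about 10 kb away. This gene must lie beyond the homology arms and be missing from the delivery vector. Each channel's concentration is λ = −ln(negative droplets/total droplets), and copy number is λ_cassette/λ_neighbor.

Proximity matters because a replication fork duplicates adjacent loci at nearly the same moment. The housekeeping gene, near the terminus, waits until the end of the round. If a round takes about two-thirds of the doubling time, one cassette reads 2^(2/3), or roughly 1.6. Nothing about a 40-hour generation or a small chromosome rules this out, since replication can slow along with growth.

The size of the effect is known for few slow growers and should be measured. In wild-type replicates collected at the same stage, determine neighbor/housekeeping to expose the bias and native site/neighbor to set acceptance limits. Where the distant gene is retained, divide cassette/housekeeping by neighbor/housekeeping from the same extract, never by a standing factor.

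A result within the limits supports one copy, subject to whole-locus PCR or sequencing. A reproducibly higher result calls for backbone and extra-insertion tests.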